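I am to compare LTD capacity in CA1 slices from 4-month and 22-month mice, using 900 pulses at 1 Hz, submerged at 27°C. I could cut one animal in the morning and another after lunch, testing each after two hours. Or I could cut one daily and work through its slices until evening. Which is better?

The first option gives old tissue one chance, on a standard schedule. Anything that becomes responsive late fails such a test despite being capable. I recall mutant mice whose uteri ignore an implantation signal on the normal day, but respond a day later. My train could be similarly premature, making delay look like age-related loss.

In rats, this LTD takes hours to develop after slicing, and longer with age, so even time-matched groups can differ temporarily. For mice that is only a suspicion, and the second option lets me check it. I'll log dissection times, test fresh slices from two to eight hours, and plot each age separately. I'll provisionally schedule the main trains at 5–7 hours, keeping that window only if both curves are flat there.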